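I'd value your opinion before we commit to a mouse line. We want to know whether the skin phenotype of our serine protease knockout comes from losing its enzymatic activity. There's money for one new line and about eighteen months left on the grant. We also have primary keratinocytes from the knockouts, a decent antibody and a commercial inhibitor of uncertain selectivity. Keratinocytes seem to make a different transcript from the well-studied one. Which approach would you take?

I'd make a catalytic serine-to-alanine knock-in at the endogenous locus by CRISPR. It tests activity directly while retaining normal expression and isoforms, which a transgene wouldn't.

1. Spend the first few weeks defining the keratinocyte transcript by 5′ RACE and full-length RT-PCR, while booking the facility. Confirm that it encodes the whole catalytic triad and is disrupted in your knockout. If it lacks the protease domain, rethink before ordering.
2. Express that isoform, wild type and mutant, in knockout keratinocytes at near-endogenous levels. Check stability, localisation, activity and rescue of any culture phenotype. Judge activity by substrate cleavage, since this isoform may be processed differently from the well-studied one and other proteases may still cut the mutant. Similar fragments on a blot wouldn't mean the mutation had failed.
3. Make the line, allowing roughly three months for founders and nine to twelve for experimental homozygotes. Crossing founders to your knockout gives mutant-over-null animals a generation sooner, with wild-type-over-null controls, provided heterozygotes are normal.
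4. Verify splicing and protein levels in skin, because an unstable mutant is just another knockout.

If the knock-in resembles the knockout despite normal protein, activity is required. Normal skin points to a non-catalytic role. Examine heterozygotes too, since dead proteases can trap substrates or inhibitors.

I'd choose a conditional knock-in only if the knockout has serious viability problems, as the extra breeding would strain your deadline. Keratinocyte rescue is your fallback, and the inhibitor is only supporting evidence, with knockout cells revealing its off-target effects.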